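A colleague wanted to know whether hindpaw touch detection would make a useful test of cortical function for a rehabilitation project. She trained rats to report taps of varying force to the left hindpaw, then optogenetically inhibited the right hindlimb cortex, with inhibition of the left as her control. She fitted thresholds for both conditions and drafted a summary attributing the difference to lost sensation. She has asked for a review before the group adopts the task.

Detection reports arise from sensory evidence combined with a willingness to say "yes", and inhibiting one hemisphere can alter both. Right-sided inhibition may make these rats reluctant to report a left tap, while left-sided inhibition may make them eager. Her thresholds could therefore separate widely with little sensation lost.

Before adopting the task, she should repeat it with right, left and simultaneous two-sided inhibition, mixed among unlit and off-brain light trials. Every condition needs the full range of forces, including no tap, and recordings should confirm equal suppression per site.

She should then fit a logistic curve of "yes" probability against force for each condition, reading the intercept as bias and the slope as sensitivity. If the one-sided conditions move intercepts and false alarms in opposite directions from the unlit baseline, and two-sided inhibition restores them, the remaining slope reduction estimates what cortex contributes. It may be much less than her draft implies.

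This reasoning rests on limited mouse whisker work, with mixed findings elsewhere, so she must check cancellation for the rat hindpaw herself.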